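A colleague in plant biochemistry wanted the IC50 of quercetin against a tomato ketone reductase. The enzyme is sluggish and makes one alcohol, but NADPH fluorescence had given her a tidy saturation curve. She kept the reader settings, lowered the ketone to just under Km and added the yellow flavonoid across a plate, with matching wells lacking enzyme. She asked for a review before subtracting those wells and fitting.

The saturation curve does not show that this plate can yield an IC50. Quercetin absorbs light that would excite NADPH, dimming a slope already reduced by scarce substrate and inhibition. Wells without enzyme may then fade faster than wells with it, and subtraction returns negative activity. NADPH standards at each quercetin dose would change the size of that number but never its sign.

She should measure the alcohol, which is essentially absent until the enzyme makes it. After finding a linear interval with a pilot time course, she should repeat the series in triplicate and stop every reaction at that interval with cold acetonitrile. She can then add an internal standard, extract, and quantify by GC-MS against authentic alcohol, confirming that blanks contain none. Each rate is [product]/time. Expressed as percentages of the solvent control, the rates are fitted to 100/[1 + ([I]/IC50)^h], where h is the slope factor.

Evidence for this problem comes from a different enzyme and inhibitor, so she should check her pair by reading fluorescence and product from the same wells.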